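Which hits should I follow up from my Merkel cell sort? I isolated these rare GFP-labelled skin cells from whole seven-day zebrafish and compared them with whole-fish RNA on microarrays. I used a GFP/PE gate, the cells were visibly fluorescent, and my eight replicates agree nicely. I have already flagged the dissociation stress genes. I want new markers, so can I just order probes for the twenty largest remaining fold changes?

Best answer: Look up where those twenty are normally expressed first. Digestive cells can fluoresce enough to pass your gate and your eye. Even a few can put pancreatic enzymes on top, because hugely abundant, organ-exclusive transcripts overcome the background that flattens modest markers. Replicates simply reproduce this.

If you find such a block, shelve it along with genes that covary with it. Then see where established Merkel markers rank, possibly hundreds of places down, and choose probes throughout that range. Test them in intact fish, since qPCR on the sorted material cannot reveal their source.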